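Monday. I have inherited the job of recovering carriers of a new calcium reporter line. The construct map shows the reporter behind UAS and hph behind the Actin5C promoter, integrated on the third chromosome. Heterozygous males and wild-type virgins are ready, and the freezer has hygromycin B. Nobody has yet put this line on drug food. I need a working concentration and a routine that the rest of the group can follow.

The usual approach is to titrate the drug at 25°C and keep the lowest dose that kills non-carriers. Its flaw appears when Hsp70 drives hph: uninduced expression can be too weak, so carriers die as well unless they get repeated 37°C shocks during development.

My map says Actin5C, though. That promoter is constitutive, so there is no heat-inducible reserve of resistance to call on. A water bath would only add stress, and the ordinary titration is right.

I will set up the cross and our plain background stock over a hygromycin series that includes water alone, with four vials per condition, all kept at 25°C. I will count adults through day 21 and divide each drug count by its matching water count. I want the lowest dose at which the background gives nothing and the cross gives about 50%, since half its offspring inherit the insertion. PCR should show that every survivor is a carrier. If the cross falls well short of half, I will look first at excess drug.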